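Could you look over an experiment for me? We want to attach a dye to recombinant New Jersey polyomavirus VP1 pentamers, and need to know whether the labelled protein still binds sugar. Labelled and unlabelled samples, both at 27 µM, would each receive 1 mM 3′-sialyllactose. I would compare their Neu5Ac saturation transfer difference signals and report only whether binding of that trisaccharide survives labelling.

Your readout suits your question. Neu5Ac signals mislead with this protein when they are taken to mean that Neu5Ac suffices, since its methyl glycoside shows no detectable binding at 2 mM and the invisible galactose provides nearly a third of the interface. Such a claim would call for glycoside and linkage isomer controls. You are giving both samples the same complete trisaccharide and claiming nothing about its fragments, so those peaks simply report its binding. Match the buffer and temperature, saturate both samples for 2 s, and make the comparison as you propose.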